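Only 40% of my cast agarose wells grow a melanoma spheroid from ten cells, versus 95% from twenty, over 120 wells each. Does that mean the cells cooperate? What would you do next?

It suggests cooperation, but doesn't establish it. If each cell independently had a fixed chance of founding a spheroid, 60% failure at ten cells would give 36% failure at twenty, or 64% success. Your 95% is well beyond sampling error with 120 wells each, although wells sharing one gel or suspension aren't independent replicates.

The main alternative is a scoring threshold: ten cells may grow just as well per cell, yet not reach the size you call a spheroid by scoring day. The other is loading, since a dilution error or settling could have shortchanged the ten-cell wells. They would need to average only three or four cells against a true twenty to explain it all. Real cooperation, through contact or secreted survival factors, is quite plausible too.

Demolding can also roughen agarose walls enough to strand cells for days, so ten delivered may mean fewer together. Losing the same fraction at both doses wouldn't by itself mimic cooperation, but you would overestimate how many cells a spheroid needs.

I'd first look again at the negative wells, including their walls, and give them another two or three doubling times. If small, living clusters catch up, the threshold explains much of the gap.

Then I'd seed 1, 2, 5, 10, 15, 20 and 40 cells per well, with at least 60 wells each, on three separate days. Use a strained single-cell suspension, keep doses in separate medium, and image every well from rim to bottom after settling. Record the total delivered, and subtract cells stranded on the walls to get its actual starting count. Score growth and viability at about days 7 and 14. Plot the log of the fraction of negative wells against starting number. Independence gives a straight line through the origin, while cooperation bends it increasingly downward. The free ELDA web tool tests for this departure.

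If the bend holds, compare ten cells in fresh medium with ten in 50% filtered conditioned medium, each with and without a brief spin at 100 g to bring them together. Rescue by conditioned medium points to secreted factors, and rescue by spinning points to contact. Take a picture at 24 hours too, because with rough walls or a flat well bottom ten cells may simply never meet.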